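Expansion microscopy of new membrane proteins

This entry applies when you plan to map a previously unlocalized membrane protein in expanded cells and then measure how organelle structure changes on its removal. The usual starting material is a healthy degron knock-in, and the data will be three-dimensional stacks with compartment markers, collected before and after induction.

1. Also make a small-epitope knock-in, because healthy cells can misplace degron fusions. One putative Toxoplasma transporter appears misplaced even at a terminus tolerating small tags. Cause and frequency are unknown, so check yours.
2. Image both lines uninduced and stage-matched, because stage can alter location. Include long exposures for faint pools.
3. Confirm the depletion phenotype by degron-free rescue and independent knockdown, because location cannot validate it.
4. If the maps differ, provisionally use the small tag's location and reserve the validated degron for removal.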